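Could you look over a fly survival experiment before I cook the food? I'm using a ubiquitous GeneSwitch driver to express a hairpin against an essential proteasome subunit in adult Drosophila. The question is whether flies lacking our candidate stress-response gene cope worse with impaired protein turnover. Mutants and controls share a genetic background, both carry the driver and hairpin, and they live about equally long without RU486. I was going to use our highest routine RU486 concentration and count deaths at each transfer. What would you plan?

First find an RU486 dose that shortens the life of your control flies only modestly. Your candidate might help a fly manage with fewer proteasomes, yet be unable to save one that has almost none. At your highest concentration, both genotypes could die on the same schedule even if the gene is protective.

1. Pilot control flies on your routine concentration, a quarter of it, a tenth of it and vehicle alone. Keep the amount of ethanol equal in all the food.
2. Start every group at the same adult age, so that knockdown cannot disrupt development. Fix the sex, flies per vial, food recipe and transfer schedule to keep exposure consistent.
3. Pick a dose that costs controls roughly 15–20% of their mean lifespan. Be wary of one that costs nearer 40%. These targets are borrowed from sparse evidence in worms, so carry a neighboring dose forward too and see how they hold in flies.
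4. Run both genotypes at both doses and on vehicle. Include driver-only flies with and without RU486 to detect effects of the drug itself.
5. Measure the subunit's transcript by qRT-PCR in each genotype. A mutant that eats more or less could receive a different knockdown, which you might mistake for different tolerance.
6. Compare the induced genotypes by log-rank test at each dose. Also compare the share of life each loses, which is 1 − (mean lifespan on RU486 / mean lifespan on vehicle).

Should both curves collapse early and overlap, reduce the drug before dismissing your candidate. Should neither move, increase it. Any second hairpin needs its own pilot, because the same concentration may silence much more strongly. Save the top dose for experiments in which you want to remove as much of the subunit as possible.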